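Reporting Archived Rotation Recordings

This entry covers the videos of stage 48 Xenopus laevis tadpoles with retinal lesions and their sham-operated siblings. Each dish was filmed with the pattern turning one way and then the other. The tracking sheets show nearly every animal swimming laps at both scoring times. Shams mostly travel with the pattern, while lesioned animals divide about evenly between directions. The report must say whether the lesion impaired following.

A rushed report might credit the lesioned animals with partial sight, although random circling matches the pattern about half the time.

1. Note the activity counts. Satiated tadpoles can score poorly by staying still, which is the reason for a 24-hour fast before such tests. These animals were swimming, so no repeat with altered feeding is needed.
2. Average the following fractions from both rotations as usual, because this cancels any fixed turning preference.
3. Compare the groups and report impaired following, since lesioned animals swam without tracking the pattern.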